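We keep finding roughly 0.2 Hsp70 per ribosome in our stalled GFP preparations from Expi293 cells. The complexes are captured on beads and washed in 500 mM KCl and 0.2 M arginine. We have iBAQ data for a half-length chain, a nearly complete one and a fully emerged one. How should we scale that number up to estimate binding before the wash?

Copies per ribosome count Hsp70 bound anywhere on the particle. Your wash can pull off the 40S, and Hsp70 may then grab exposed proteins such as eL24, so scaling could simply multiply background. That explanation is tentative, so test it.

Normalise your iBAQ values to the 60S average and see whether the 40S remains. Check whether Hsp70 changes as GFP becomes able to fold. Finally, map DSBU crosslinks against all proteins present, using GFP–uL29 links as a positive control. Steady occupancy with solely ribosomal partners would support no estimate of GFP binding.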